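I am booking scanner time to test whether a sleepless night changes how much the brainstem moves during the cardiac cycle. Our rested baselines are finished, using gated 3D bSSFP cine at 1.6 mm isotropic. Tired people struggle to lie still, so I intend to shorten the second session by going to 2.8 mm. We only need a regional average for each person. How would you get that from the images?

Please stay at 1.6 mm and save time elsewhere. The tool I would use, phase-based optical flow, can report extra displacement once voxels pass roughly 1.8 mm, so your shortcut could masquerade as an effect of sleep loss. Regional averaging will not cancel a systematic bias, and using the same matrix and physical smoothing will not protect you. Since the algorithm sees only changing intensities, fluid brightening within a brainstem border voxel may count as tissue motion. That account is unproven, and there is no known conversion. You can gauge the bias by scanning yourself twice at each voxel size.

For processing, pad to a shared matrix and take amplitude A and phase φ from a complex steerable pyramid with six orientations. String five cycles together and isolate the first four heart rate harmonics in Δφ. Then minimize Σ W·A²(∇φ·u − Δφ)² for displacement u over the orientations and two finest scales, starting the Gaussian W at σ = 6 mm.

Mask the basilar artery, convert to millimetres and average. Log heart rate too, as sleep loss may change it.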